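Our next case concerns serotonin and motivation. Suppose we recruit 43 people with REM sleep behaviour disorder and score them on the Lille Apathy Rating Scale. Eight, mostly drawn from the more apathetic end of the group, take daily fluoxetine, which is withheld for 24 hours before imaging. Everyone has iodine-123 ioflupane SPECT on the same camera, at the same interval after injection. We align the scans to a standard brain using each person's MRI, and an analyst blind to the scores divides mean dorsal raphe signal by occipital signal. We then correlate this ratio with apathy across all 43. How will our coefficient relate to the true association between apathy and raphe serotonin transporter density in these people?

The detail to notice is that the drug is fluoxetine and the pause is only 24 hours. With daily use, its half-life is roughly four to six days, and that of its active metabolite, norfluoxetine, is roughly one to two weeks. After one day we have removed very little. Ordinary doses occupy something like 80% of serotonin transporters, and occupancy will be almost unchanged at the scan.

This matters because ioflupane's raphe signal depends largely on binding to those same transporters. Our eight treated participants will have low ratios even if their transporter density is normal. Dividing by occipital signal does not help, since that region mainly represents nonspecific uptake, which fluoxetine leaves largely intact. Blinding and careful alignment cannot restore blocked binding either.

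We should then ask whether eight people can move the result. They make up nearly a fifth of the sample, their loss of specific signal is large, and they lie mostly at the apathetic end. Had they been scattered across the scores, they would mainly have added noise. Clustered as they are, they pull down one end of the fitted line. Since higher Lille scores mean more apathy, we expect our coefficient to be shifted in the negative direction. It could show an inverse association where none exists, exaggerate a modest real one, or conceal a positive one. We cannot calculate the size of the shift from these facts alone.

We should base the main analysis on the 35 unmedicated participants and plot the other eight separately, accepting lower precision and a narrower range of apathy. Including everyone properly would need a clinically supervised washout of at least five or six weeks, which may not be appropriate. As it stands, our coefficient across all 43 mixes transporter density with drug occupancy, and we cannot take it as evidence that apathetic people have fewer transporters.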